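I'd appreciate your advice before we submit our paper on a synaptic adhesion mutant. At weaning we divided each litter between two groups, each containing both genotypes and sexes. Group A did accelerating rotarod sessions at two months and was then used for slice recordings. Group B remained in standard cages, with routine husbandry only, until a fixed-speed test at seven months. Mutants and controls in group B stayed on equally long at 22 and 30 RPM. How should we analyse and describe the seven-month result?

The standard approach is to compare latencies and take a close match as evidence of intact coordination. Its weakness is that mice with earlier rod experience may have learned to compensate, even when both genotypes had identical training on a different protocol. In your experiment, however, all the earlier sessions went to group A. The seven-month data come from group B, which had never been on the rod, so the standard approach is sound.

Start by graphing group B's individual trials, separately for males and females. Next, fit a mixed model with genotype, speed, sex and the genotype-by-speed interaction, allowing for litter and for repeated measurements of each mouse. Treat any trials stopped at the time limit as censored. Give the estimated genotype difference and confidence interval at both speeds.

Provided those intervals exclude a deficit you would care about, say that rotarod coordination was preserved in naive seven-month-old mutants. Describe the split at weaning in your methods, and go ahead with submission without adding another motor task.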